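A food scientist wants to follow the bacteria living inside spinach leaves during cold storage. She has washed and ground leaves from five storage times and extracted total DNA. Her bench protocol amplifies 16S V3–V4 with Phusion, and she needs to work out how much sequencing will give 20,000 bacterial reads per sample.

Begin with the templates. Chloroplasts and mitochondria descend from bacteria, so standard primers copy their abundant ribosomal genes too. For starting bacterial, chloroplast and mitochondrial copies B, C and M, amplified by factors b, c and m, the bacterial fraction is approximately

f = Bb / (Bb + Cc + Mm).

With similar amplification, a large C makes f tiny. Extension needs a well-paired 3′ end, so ending the reverse primer on a conserved bacterial base that differs in chloroplast can make Cc negligible without blockers. Verify that difference in spinach, and check bacterial coverage against a database.

However, Phusion can excise the mismatched base, sending c back toward b. Therefore, specify a phosphorothioate bond between the final two bases when first ordering, or choose non-proofreading Taq. Mitochondria lacking the mismatch still contribute Mm.

Experience across labs is mixed, so measure all three fractions in a pilot using both primer versions. Each sample needs 20,000 × s / f read pairs, using the lowest pilot f and a pooling margin s. The provisional 30–90% bacterial yield for grapevine galls presumes confirmed suppression, and spinach may give less.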